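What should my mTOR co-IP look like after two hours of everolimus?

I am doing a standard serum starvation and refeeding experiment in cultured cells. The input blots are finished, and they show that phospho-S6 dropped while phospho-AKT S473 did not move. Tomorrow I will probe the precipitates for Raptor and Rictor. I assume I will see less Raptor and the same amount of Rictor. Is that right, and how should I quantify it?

Best answer: I would expect less of both. The rule that rapalogs take about a day to affect mTORC2 is useful for signaling, but it can overestimate how much Rictor stays on your beads. A complex may support AKT phosphorylation in the cell and still come apart in detergent.

How the drug binds seems to be a better predictor. FKBP12-recruiting compounds such as everolimus and RapaLink-1 can suppress these interactions at doses that spare phospho-AKT. Conversely, ATP-competitive inhibitors can suppress phospho-AKT while barely changing the pulldown.

To quantify, take Rictor over precipitated mTOR in each lane, then divide the drug value by the vehicle value. Do Raptor separately, and avoid treating either as a loading control. Aim for four or more matched biological replicates and a reciprocal IP. Include unrefed cells too, since serum raises Rictor recovery and the drug might simply prevent that increase.

Describe any decrease as lower recoverable association. The best evidence is narrow, mainly fibroblasts lysed in digitonin, so let your own replicates settle it for your buffer and cells.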